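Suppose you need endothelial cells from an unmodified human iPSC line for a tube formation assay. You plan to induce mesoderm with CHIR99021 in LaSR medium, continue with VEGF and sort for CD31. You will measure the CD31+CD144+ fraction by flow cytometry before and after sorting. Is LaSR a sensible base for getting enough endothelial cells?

Most people would start with the medium their protocol was developed in. To see whether that is right, consider where the numbers come from.

If a well ends up with E endothelial cells and N others, its purity is E/(E + N). Sorting removes most of N and recovers a fraction r of E, leaving about rE usable cells. The medium's main job is therefore to make E large.

Without a sort, N matters much more. When clonal stem cells with many copies of inducible ETV2 are converted straight from pluripotency, LaSR leaves far more unconverted cells in the mix than plain DMEM/F12 does. Labs differ on that result, so users of such lines should compare both media for purity and yield.

Your line has no ETV2 transgene. Its endothelial cells arise from mesoderm through Wnt activation and VEGF signaling, a route for which LaSR is an established base, and your sort deals with N. Keep LaSR, sort for CD31 and confirm purity as planned.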